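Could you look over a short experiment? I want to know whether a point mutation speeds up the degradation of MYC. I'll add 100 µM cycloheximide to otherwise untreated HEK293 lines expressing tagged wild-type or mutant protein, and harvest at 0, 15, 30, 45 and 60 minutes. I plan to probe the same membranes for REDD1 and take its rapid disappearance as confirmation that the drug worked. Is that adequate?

Yes, that is a sound control. REDD1 misleads when someone takes an unchanged level after days of depletion as evidence of normal translation. In U2OS cells, for instance, it holds steady after three days of glutaminyl-tRNA synthetase knockdown although synthesis is about 70% lower. That situation calls for pulse labeling.

Your treatment lasts one hour, and you are looking for the band to fall. REDD1 is very short-lived and drops promptly after an acute block, so its loss shows what you need.

1. Add the drug to both lines from the same stock, and include a 60-minute vehicle well for each.
2. Lyse promptly at each time point and load equal amounts of protein.
3. Check that REDD1 fades with the drug and persists with vehicle. If it does not fade, repeat with fresh cycloheximide.
4. Quantify tagged MYC within the linear range, normalize to a stable loading control and to time zero, and fit decay curves from independent repeats.

Run the chase as planned, with REDD1 as your check on the drug.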